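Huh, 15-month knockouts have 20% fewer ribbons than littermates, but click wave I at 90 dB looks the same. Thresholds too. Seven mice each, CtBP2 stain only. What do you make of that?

Those results are compatible, and the ribbon loss may well be real. A 90 dB click in seven mice is a weak test of a 20% deficit. I'd consider these explanations, in order:

1. The click is hiding it. A loud click recruits much of the cochlea, diluting regional loss. Plot counts by frequency, then record tone pips at the affected places from threshold to 80 dB. If the loss is broad, compare amplitudes near 60 dB SPL, which tend to track age-related loss better than loud responses or growth slopes, though your knockout may differ. If it's focal, try the slope across all levels. Your saved click series is worth checking first.
2. There are too few mice. With typical amplitude scatter of 20%, you need about 17 per group for 80% power. See whether your confidence interval includes a 20% drop.
3. The missing synapses contribute little. Fibers with low spontaneous rates add little to wave I, and surviving synapses may compensate. An EFR with modulation near 1 kHz may reveal the deficit.
4. Ribbon counts differ from synapse counts. Smaller or dimmer knockout ribbons could fall below your detection cutoff, or terminals could persist without ribbons. Compare puncta size and intensity, then co-stain CtBP2, GluA2 and myosin VIIa and count paired puncta per IHC, blind to genotype.

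If you have the other ears, do that co-stain first, keeping the mouse as your statistical unit. Until then, I'd describe this as fewer ribbons with no detectable change in click wave I.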